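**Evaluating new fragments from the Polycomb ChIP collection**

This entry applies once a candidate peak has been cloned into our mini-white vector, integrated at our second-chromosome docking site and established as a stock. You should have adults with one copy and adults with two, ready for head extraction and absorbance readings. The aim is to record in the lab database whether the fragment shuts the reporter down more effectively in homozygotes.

1. Raise the empty vector line from the same docking site alongside yours. Its homozygotes may far exceed double the heterozygous pigment, so assuming a doubling can hide silencing.
2. Match all four genotypes for age and sex, because both affect pigment.
3. Extract 30 to 50 heads per sample to keep pale genotypes measurable.
4. Divide the candidate's heterozygote/homozygote ratio by the empty vector's to remove the site's own response.
5. Propagate all four errors, since only scores clearly above 1 indicate pairing-sensitive silencing. Without the control, enter the pigment values and mark the score undetermined.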